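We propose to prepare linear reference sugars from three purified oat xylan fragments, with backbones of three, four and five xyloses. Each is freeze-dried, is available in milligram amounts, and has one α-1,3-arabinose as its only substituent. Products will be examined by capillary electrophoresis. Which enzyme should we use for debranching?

Asking one reagent to handle several forms of a target risks leaving some unrecognised. Certain amyloid dyes, for instance, stain plaques of one prion variant and miss the cores of another. In xylan, the equivalent is arabinose that withstands GH62, though not GH51, because the next xylose carries arabinose or methylglucuronic acid. Reports of this are mixed, so people with crowded substrates should test their own enzyme.

That obstacle requires a second side chain, however, and each of your molecules has just one. Ordinary GH62 digestion is appropriate. Use the Penicillium aurantiogriseum enzyme at 2 μM for 24 hours at 21 °C, and compare each product with its starting material as usual.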